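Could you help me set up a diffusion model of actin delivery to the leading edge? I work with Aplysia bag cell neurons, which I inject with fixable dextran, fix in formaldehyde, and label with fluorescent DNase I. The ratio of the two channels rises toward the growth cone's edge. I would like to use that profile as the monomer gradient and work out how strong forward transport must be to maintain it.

Your transport estimate depends on the gradient's steepness, and your profile may be too shallow. DNase I stains pointed ends and mitochondria along with monomer. Although the periphery is full of filaments, the non-extractable signal tends to be greatest centrally, where mitochondria also exclude dextran. Support for that pattern is slim, so measure it before fitting.

1. Prepare about a dozen cones your usual way and a dozen sisters for live extraction, repeating across cultures.
2. Extract for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, brought to about 1000 mOsm with salts and sucrose. Wash once and fix.
3. Stain both sets with 5 µg/mL DNase I, image identically, and subtract background.
4. Obtain each region's f by dividing mean extracted by mean fixed-first DNase I intensity. Leave out dextran, since extraction removes it.
5. Fit both your original ratio R and R × (1 − f), bootstrapping both groups.

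Present both fits, because this unvalidated correction assumes complete monomer removal with other binding sites preserved. Neither profile supplies absolute concentrations.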